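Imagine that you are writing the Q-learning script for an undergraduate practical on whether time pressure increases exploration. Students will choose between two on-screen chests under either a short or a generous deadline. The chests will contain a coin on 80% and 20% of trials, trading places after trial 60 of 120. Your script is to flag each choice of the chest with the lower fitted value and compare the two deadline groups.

**1. How does a choice come to be flagged?**

Players develop a favourite chest, the rewards reverse, and the fitted values eventually cross. Thereafter, every choice of that favourite is flagged, whether it reflects exploration, habit, noise or slow relearning.

**2. Would keeping only the final 20 trials isolate exploration?**

It would not, because those reasons still produce the same recorded choice. In a basal ganglia model, a shift towards habit raises the score even that long after reversal. For human players, this remains only a possible explanation.

**3. What should the script do before naming the result?**

It should compare deadline groups on the plateau before reversal as well as at the end. Tentatively read equal rises as general randomness. For a rise only at the end, with repeated choices of the old chest, fit both habit and slow relearning. Then create simulated players differing only in habit strength, randomness or learning rate, and apply the complete script to them. Unless it tells them apart, label the output "lower-value choice rate" and have students report the alternative explanations.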